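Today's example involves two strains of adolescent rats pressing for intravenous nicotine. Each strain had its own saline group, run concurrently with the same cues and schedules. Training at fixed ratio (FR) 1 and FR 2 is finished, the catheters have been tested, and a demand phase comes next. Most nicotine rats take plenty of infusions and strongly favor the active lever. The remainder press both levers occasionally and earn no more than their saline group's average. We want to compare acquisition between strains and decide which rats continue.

The usual move is to classify the rats now and advance those that pass. Before we do, recall when that goes wrong. With cheap infusions, a rat may collect substantial nicotine while pressing both levers, and develop a preference only when the price rises. Drop such rats and you undercount acquisition, especially in the strain that discriminates more slowly. They should enter escalation and count as late acquirers if they reach a two-to-one preference there.

Do we have any? Look at what our remaining rats earn. They take no more than saline controls, so we have no sign of substantial intake without discrimination. The usual classification is right here. Let's carry it out.

First, set aside catheter failures, since those rats were not fairly tested.

Second, starting at session three, average each rat's presses and infusions over that session and the previous two. Slide that window forward one session at a time.

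Third, calculate an intake cutoff for each strain and window from its saline rats. Take their mean plus t × SD/√n, where n is the number of controls and t is the value for a 95% confidence interval with n − 1 degrees of freedom. We use our own controls because rats can earn many infusions without any drug.

Fourth, call a rat an acquirer when its mean infusions exceed that cutoff and its active presses average at least twice its inactive presses. Advance the rats meeting both conditions after FR 2, and record the others as non-acquirers.

Fifth, report each strain's proportion acquiring after FR 1 and after FR 2, with a table of which criteria were missed. Compare intake in all rats and in acquirers alone.

Finally, score the saline rats by both rules to gauge false positives, because an individual can exceed a confidence limit for the mean. Then run the demand phase with your acquirers as planned.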